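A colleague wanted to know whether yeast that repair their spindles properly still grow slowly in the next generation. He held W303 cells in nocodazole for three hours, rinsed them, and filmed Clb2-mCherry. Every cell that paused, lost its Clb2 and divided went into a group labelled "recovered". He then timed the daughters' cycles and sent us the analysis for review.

Any slow growth would be blamed on properly recovered cells, although over half of this group may have slipped through an active checkpoint, risking aneuploid daughters. Falling Clb2 establishes only APC/C activation, even with a pause beforehand and a division afterwards. Rinsing away the drug leaves slippage common and might promote it.

He should refilm from G1 with Mad2-GFP and admit only cells whose Mad2 localization is below 1.1 times the G1 peak when Clb2 starts falling. Mad2 is a proxy for attachment, and his own slipping fraction needs measuring.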